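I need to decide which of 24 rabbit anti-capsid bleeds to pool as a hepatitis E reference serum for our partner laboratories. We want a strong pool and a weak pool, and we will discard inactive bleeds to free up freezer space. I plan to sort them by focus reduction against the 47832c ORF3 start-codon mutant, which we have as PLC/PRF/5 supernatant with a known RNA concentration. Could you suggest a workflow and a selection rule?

Base the selection on virus that has been stripped with deoxycholate, or you will throw away your best bleeds. Although ORF3 normally links capsids to the budding machinery, PLC/PRF/5 cells release this mutant with a quasi-envelope anyway. The membrane conceals the capsid, so strong and inactive sera both look negative against untreated supernatant. Deoxycholate dissolves it while leaving the virus infectious.

Here is the workflow, with treatment and filtration settings that are workable starting conditions.

1. Clarify enough supernatant for the whole panel at 3,220 × g for 7 minutes. Keep one aliquot untreated.
2. Add one volume of 10% (w/v) aqueous sodium deoxycholate to nine volumes of supernatant, giving 1%. Hold it at 37°C for 2 hours. This is the step that lets you tell the bleeds apart.
3. Ultrafilter in a polyethersulfone unit with a 50,000 molecular weight cutoff at 3,320 × g for 10 minutes, and collect the retained virus.
4. Measure its infectious titer and choose a dose that gives countable foci. Do not borrow an RNA-based dose from a wild-type protocol, because the mutant is less infectious per copy.
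5. Mix that dose with fourfold dilutions of each bleed, including your known positive and negative sera. Strong sera neutralize at roughly 1:1,000 or beyond, so a series from 1:16 to 1:16,384 is sensible.
6. Inoculate, stain and count as usual, then estimate the dilution of each bleed that halves the focus count relative to negative serum.

Rank the bleeds by these endpoints. Combine the highest-ranking ones until you have the volume needed for the strong pool, make the weak pool from bleeds with low but clear titers, and discard only those that fail to neutralize stripped virus. Finally, titrate both pools against the treated stock and send them out with those values and the stripping protocol.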